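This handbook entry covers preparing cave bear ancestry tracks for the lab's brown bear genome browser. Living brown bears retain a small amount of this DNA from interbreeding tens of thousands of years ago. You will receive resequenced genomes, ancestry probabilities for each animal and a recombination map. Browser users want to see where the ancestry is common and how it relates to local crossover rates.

These tracks average the fragments a caller notices, favoring long ones in low-recombination regions. That can create a negative ancestry–recombination correlation.

1. Run several callers and posterior cutoffs, because the bias varies with both.
2. Grid each track evenly and take its maximal overlap Haar wavelet transform, because ordinary windows mix scales.
3. Correlate coefficients between tracks at each scale, because old, rare ancestry may reproduce poorly across hundreds of kilobases and well only beyond several megabases.
4. Display only reproducible scales, and flag negative fine-scale recombination correlations as suspect. Use your measured cutoff, because no universal one is established.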